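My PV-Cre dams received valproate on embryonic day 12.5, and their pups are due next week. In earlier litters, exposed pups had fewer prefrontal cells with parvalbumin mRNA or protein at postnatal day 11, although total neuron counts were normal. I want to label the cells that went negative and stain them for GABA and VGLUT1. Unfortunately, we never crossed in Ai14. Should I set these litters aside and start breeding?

Keep the litters, because cells that recently went negative can still contain Cre. At day 11, stain a few exposed and control brains for Cre with parvalbumin protein, and separately with its mRNA. Work out, per pup, what share of Cre-positive cells lack parvalbumin. A greater share after valproate, with unchanged Cre totals, means your targets remain accessible. Inject other pups at that same age with a Cre-dependent herpes simplex reporter, which labels within three days, and phenotype every labeled cell. Nobody knows how long the Cre lasts, so restain before injecting any later.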